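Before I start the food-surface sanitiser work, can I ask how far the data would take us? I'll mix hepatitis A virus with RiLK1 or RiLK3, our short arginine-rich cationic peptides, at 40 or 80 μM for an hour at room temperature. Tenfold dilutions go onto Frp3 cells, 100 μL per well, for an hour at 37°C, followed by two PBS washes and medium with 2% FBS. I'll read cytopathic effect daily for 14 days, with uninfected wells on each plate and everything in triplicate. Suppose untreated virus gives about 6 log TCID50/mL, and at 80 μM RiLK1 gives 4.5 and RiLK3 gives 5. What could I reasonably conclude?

Let's begin with what a well reports: whether at least one infectious unit got in and eventually damaged the monolayer. Carried-over peptide could interfere by injuring the cells or making them harder to infect. With 100 μL inocula, though, our treated endpoints fall at dilutions of about 3,000-fold to 10,000-fold, where 80 μM has become roughly 8 to 25 nM. That is present for an hour and then washed off, whereas short cationic peptides generally need micromolar levels to harm cells. Toxicity might affect the first dilution, but it is very unlikely to move the endpoint, and cell death would mimic more virus. If the peptides did nothing to the virus, we would expect about 6 logs throughout. A peptide-only dilution series would document this.

Next we ask what losing an infectious unit means physically. The peptide might damage the capsid, stay bound and block entry, or gather particles into clumps that each score once. Clumping alone would need roughly 10 to 30 infectious units per clump, holding together through extensive dilution in medium. That is possible with arginine-rich peptides, and this assay cannot distinguish these mechanisms. All are effects of the peptide on the virus, so the titre reduction stands, but we should not describe it as irreversible destruction without testing whether infectivity returns after dispersal.

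We could reasonably conclude that an hour at 80 μM lowers the infectious titre of hepatitis A virus in suspension by about 1.5 logs (97%) for RiLK1 and 1 log (90%) for RiLK3. The half-log difference is close to ordinary TCID50 resolution, so the ranking is tentative. This is modest activity worth following up, though well short of the 3 to 4 logs usually sought for a sanitiser. That claim would need tests on virus dried onto surfaces, with food soil and realistic contact times.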